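**Results that depend on the arrangement**

A hasty reader takes a strong, repeatable fluorescence signal as proof of extensive fusion between two vesicle populations. Yet swapping which population carries which probes can weaken it greatly, possibly because dyes transfer without fusion or a few vesicles fuse repeatedly. Replicates never make the swap.

Similarly, rabbits in one cohort can agree on a vaccine's antibody potency while another cohort, identically vaccinated, gives a different value. The reason is unknown. In both cases, repetition holds fixed something that moves the answer.

**Worked case**

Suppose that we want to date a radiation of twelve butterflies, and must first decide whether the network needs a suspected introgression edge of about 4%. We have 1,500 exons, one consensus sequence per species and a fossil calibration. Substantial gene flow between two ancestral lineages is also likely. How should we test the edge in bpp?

The species selected correspond to the cohort, and the treatment of ancestral gene flow to the probe arrangement. Converged chains test neither, so we could date the wrong network, with an edge either added or missing.

With single sequences, a decisive result for a few percent can reverse when either choice changes. The evidence is one event, and its cause is uncertain.

1. Start the twelve-species runs, splitting loci into random halves to cut the cost.
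2. Test several triplets, and sets of about five representing the ancestral exchange.
3. Fit the intermediate and full sets with and without that exchange.
4. Tabulate φ, its interval and the Bayes factor, accepting the edge only if the factor remains above 100.

If verdicts conflict, even the full run isn't proven right, and the edge must be reported as unresolved.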